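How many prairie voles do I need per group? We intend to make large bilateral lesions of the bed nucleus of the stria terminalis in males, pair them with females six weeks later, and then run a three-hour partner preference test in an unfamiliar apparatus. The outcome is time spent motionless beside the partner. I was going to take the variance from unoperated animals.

Best answer: Before calculating, consider that you are destroying mostly inhibitory tissue and counting stillness as a meaningful behaviour. A lasting shortage of inhibition can let connected regions generate seizures, which add stillness of their own, unevenly across animals.

A vole lying beside its partner after a seizure would be credited with huddling, while one stalled elsewhere would lose huddling time. The mean could shift either way, and your borrowed variance could be too small. More animals would not remove the bias.

In mice, chronic loss of this nucleus's GABAergic neurons can bring on epilepsy in one to two months, probably through disinhibition of the posterior basolateral amygdala. New settings seem to provoke attacks. Whether voles respond alike is unknown, so don't borrow the mouse incidence either.

Run a pilot with lesioned and sham voles at your intended interval, using synchronized video-EEG over several home-cage days, the transfer and the whole test. This should show whether apparent huddling overlaps discharges or the flattened trace that follows. Estimate variance with and without those periods, and size the experiment from that, allowing for any deaths. Keep EEG in the main test too, because a brief negative pilot can miss sporadic seizures.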